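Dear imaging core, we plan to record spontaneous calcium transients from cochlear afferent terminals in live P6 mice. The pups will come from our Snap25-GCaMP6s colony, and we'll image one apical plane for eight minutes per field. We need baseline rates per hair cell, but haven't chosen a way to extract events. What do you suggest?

Counting optical events in such small structures raises the question of brightness, because a scarce reporter lets weak responses vanish in noise. That probably explains why these terminals show roughly tenfold fewer transients after neonatal AAV-jGCaMP8f than with transgenic GCaMP6. Your pups, however, inherit their indicator, and belong to a line recommended for exactly this measurement at this age. Keep them, and use our standard analysis.

Replace defocused frames, correct drift, and interpolate across the gaps. Segment the mean image with top-hat filtering and Voronoi-Otsu labelling, and assign each terminal to its nearest hair cell. Count ΔF/F0 peaks that exceed two standard deviations and last over 200 ms at half maximum. Then pool each cell's terminals, merge peaks within one second, and divide by your eight minutes.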